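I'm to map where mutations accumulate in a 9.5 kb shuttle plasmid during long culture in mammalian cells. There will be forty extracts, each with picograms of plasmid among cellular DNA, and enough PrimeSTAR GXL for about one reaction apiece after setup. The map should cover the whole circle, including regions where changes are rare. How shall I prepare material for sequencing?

I'm looking for differences everywhere, with a method that writes known sequence into its products. Whatever lies beneath a primer gets replaced, so absence of change there means nothing. Back-to-back primers would hand me a false cold spot about 50 bases wide.

Facing primers can avoid this with GXL. Set about 130 bp apart on an 8-11 kb circle, they give the short fragment and, for no established reason, nearly as much full-circle product as an outward pair. That product runs through both sites internally, which should expose mutations there, though this rests on geometry and hasn't been directly tested.

I'll place such a pair in unique sequence, run 30 cycles with two-minute extensions at 68°C, and sequence the gel-purified 9.63 kb band alongside a clonal control. For each primer site I'll use only reads extending beyond its 5′ end, and confirm mixed calls independently.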